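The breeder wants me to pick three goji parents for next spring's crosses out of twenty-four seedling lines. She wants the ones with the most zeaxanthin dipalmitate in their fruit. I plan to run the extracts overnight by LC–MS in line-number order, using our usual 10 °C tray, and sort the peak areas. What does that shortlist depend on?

In goji extracts, this ester's peak shrinks by about a tenth with each hour at 10 °C, but keeps its size at 20 °C. My ranking would therefore reward low line numbers, and we could reject our best parent simply because its vial waited until dawn. Shuffling the order would only change which lines were penalized.

I want the cold because carotenoids degrade, yet here it would spoil the selection. I'll shield the extracts in amber vials, set the tray to 20 °C, finish within a day and choose the parents from those areas.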